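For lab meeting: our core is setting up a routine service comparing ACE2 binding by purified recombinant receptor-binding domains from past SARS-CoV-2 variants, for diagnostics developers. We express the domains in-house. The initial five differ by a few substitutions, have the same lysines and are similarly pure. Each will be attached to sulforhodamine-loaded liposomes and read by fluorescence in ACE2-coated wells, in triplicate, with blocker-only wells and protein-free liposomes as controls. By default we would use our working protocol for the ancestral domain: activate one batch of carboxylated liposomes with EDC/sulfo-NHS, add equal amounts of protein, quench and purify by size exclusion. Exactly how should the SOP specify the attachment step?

We want differences in fluorescence to reflect differences in ACE2 binding, and a few substitutions will often shift affinity only two- to fivefold. How large could differences from attachment be? A 150 nm liposome has about 70,000 square nanometres of surface, room for tens to hundreds of domains, and several can engage the well at once. Each extra contact can greatly prolong retention during washing, so a twofold difference in active domain density could rival the effect we are measuring.

Similar purity makes equal protein inputs meaningful, and one liposome batch equalizes dye loading and activation. Identical lysines also remove the obvious worry that one variant has gained an attachment site on its binding face.

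However, equal inputs and identical lysines don't ensure equal coupling. At micromolar protein concentrations, coupling competes with ester hydrolysis over minutes to hours and depends heavily on protein gathering at the negatively charged surface. The domain has a net charge of only a few units, which a substitution such as leucine to arginine changes by one. If we assume a surface potential of minus 25 mV, one extra charge near that surface could enrich the protein by up to two- or threefold, and could also change which face reacts. Triplicates would reproduce that bias, and neither blank would reveal it. Measuring total attached protein would catch yield differences but miss orientation. Other past variants we may add also gain or lose lysines at the binding face.

Direct coupling therefore carries a real risk of reporting attachment efficiency as receptor binding, and since we express the domains ourselves, avoiding it is cheap. The SOP should specify a C-terminal linker and AviTag on every domain, enzymatic biotinylation with BirA and removal of free biotin. We then use EDC/sulfo-NHS to make one batch of streptavidin liposomes, quench, purify and split it, load each variant at the same subsaturating molar ratio, and purify by size exclusion. As the release check, we confirm matching domain loading per lipid.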